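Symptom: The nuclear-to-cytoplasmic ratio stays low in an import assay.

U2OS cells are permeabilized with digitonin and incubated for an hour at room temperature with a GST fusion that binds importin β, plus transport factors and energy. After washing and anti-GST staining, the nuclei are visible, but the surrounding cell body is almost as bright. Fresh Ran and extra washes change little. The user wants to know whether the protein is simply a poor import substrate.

Likely cause: Cargo clings to cytoplasmic remnants and survives washing. If this doubles the cytoplasmic signal, it halves the ratio even when import is normal. Keeping the reaction free of detergent to protect the envelope leaves this binding unchecked.

Remedy:

1. Permeabilize and wash as before.
2. Add 1 µL of 1% Triton X-100 per 100 µL of final transport mix. The resulting 0.01% is below the critical micelle concentration and can reduce sticking while nuclei still accumulate cargo.
3. Run parallel coverslips with no blocker and with 1% BSA, imaging them identically. Do not assume that 0.1% BSA will do.
4. After the full hour, fix and stain for PARP without further permeabilization. Nuclei should stay dark, while a 0.25% Triton control should stain.
5. Confirm that a cargo-sized dextran is excluded and that import needs receptor and energy.
6. Adopt the cleanest condition that passes. If nuclei leak, lower the Triton or use 1% BSA.

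Support for this remedy is narrow and qualitative, so recheck whenever cells, labels or incubation conditions change. Avoid it when studying membrane proteins or passive permeability.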